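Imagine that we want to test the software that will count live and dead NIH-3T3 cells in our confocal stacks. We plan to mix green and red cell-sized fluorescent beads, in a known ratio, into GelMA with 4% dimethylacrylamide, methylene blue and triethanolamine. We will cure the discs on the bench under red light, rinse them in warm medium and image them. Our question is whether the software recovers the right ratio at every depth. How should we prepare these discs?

That ingredient list should make you pause for a moment. With living fibroblasts inside, this much dimethylacrylamide is dangerous, and a bench cure gives only around half the day-two viability of a cure at 4 °C. For such gels, we would cut the monomer, chill the moulds and cure cold without delay.

But what supplies the green and red signals today? Beads do. Their ratio is fixed when we pipette them, and no amount of monomer toxicity can turn a green bead into a dead cell. We are also asking a question about counting, so these discs need not match the stiffness of a cold-cured culture. We would gain nothing by carrying the lamp to the cold room.

We therefore cure on the bench and rinse warm as planned. We collect stacks, divide them into depth bands and compare the reported green fraction in each band with the fraction we mixed. If they agree throughout, we keep the settings. If they drift apart with depth, we adjust detection or restrict counting to the depths where they agree.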